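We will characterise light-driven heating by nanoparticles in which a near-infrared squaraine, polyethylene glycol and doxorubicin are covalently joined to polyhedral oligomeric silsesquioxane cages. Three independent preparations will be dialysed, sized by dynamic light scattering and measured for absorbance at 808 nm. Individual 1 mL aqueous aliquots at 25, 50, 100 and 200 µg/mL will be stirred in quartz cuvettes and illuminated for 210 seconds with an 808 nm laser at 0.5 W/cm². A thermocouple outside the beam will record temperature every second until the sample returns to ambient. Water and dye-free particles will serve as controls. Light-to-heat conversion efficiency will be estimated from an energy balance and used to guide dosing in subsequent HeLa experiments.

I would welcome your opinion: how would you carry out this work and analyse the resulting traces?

Squaraines can bleach, but any loss accumulates with exposure, so it would barely affect the initial heating slope of a fresh aliquot and would leave the cooling constant unchanged. Rereading absorbance afterwards will show whether the whole trace is usable. A stirred millilitre takes several minutes to equilibrate, so the temperature at 210 seconds should not be treated as a plateau.

I would proceed as planned, measuring laser power at the cuvette. Fit the cooling curve for the heat-loss coefficient, including the cuvette's heat capacity, then fit the rise for heat input. Subtract the blank, divide by absorbed power, P(1 − 10^−A), and report the mean efficiency and spread across the three preparations.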